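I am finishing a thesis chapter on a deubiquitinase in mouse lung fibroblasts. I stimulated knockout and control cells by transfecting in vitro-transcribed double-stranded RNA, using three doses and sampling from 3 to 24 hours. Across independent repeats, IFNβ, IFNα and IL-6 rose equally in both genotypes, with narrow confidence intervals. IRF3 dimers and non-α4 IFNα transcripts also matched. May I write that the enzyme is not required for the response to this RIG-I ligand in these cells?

Yes, you may. Equal interferon can mislead when the only stimulus is wild-type Sendai virus, which can conceal a partial contribution, possibly through its interferon antagonists. That situation calls for antagonist-deficient strains and unrelated stimuli. You used transfected RNA, which supplies no viral proteins, and your readouts already reflect the NF-κB, IRF7 and IRF3 branches. Plot the dose responses and time courses, give the knockout-to-control ratios with their intervals, and state your conclusion for this ligand and cell type. Mention that redundancy with another enzyme remains possible.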